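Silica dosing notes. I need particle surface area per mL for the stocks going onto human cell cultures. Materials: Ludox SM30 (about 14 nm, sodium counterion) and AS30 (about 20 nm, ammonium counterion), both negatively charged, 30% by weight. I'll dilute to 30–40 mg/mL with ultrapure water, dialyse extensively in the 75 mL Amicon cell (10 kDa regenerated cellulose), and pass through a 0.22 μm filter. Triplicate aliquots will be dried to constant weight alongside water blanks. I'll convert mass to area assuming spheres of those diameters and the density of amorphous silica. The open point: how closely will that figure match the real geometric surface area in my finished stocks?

For spheres, area per gram is 6/(density × diameter). At 2.2 g/cm³, the stated sizes give about 195 m²/g for SM30 and 136 m²/g for AS30. Weighing the finished, filtered stock accounts for losses in the cell and filter, while bound water and remaining counterions should add only a few percent.

Dialysis could conceivably cause aggregation or dissolution. However, removing salt lengthens the range of electrostatic repulsion, and these dilute sols should remain charged and dispersed. Loose clusters would retain nearly all their geometric area anyway. Silica dissolves to roughly 0.1 mg/mL, so even ten saturated exchange volumes would remove only about 3% of the mass and shrink diameters by about 1%.

The diameter is the larger uncertainty, since area varies inversely with it. An ordinary size spread shifts the result by roughly 10%. The origin of the values also matters, because light scattering overstates the core size of such small particles, and supplier figures for these grades are usually smaller, around 7 and 12 nm. If the cores were really that small, the area would be 1.7 to 2 times the calculated value.

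Taking 14 and 20 nm as core diameters, the calculation should match the geometric area within roughly 10–20%, with little change caused by preparation. At 35 mg/mL, that is about 6.8 m²/mL for SM30 and 4.8 m²/mL for AS30. If the sizes are instead hydrodynamic, diameters from electron microscopy or X-ray scattering should be substituted.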